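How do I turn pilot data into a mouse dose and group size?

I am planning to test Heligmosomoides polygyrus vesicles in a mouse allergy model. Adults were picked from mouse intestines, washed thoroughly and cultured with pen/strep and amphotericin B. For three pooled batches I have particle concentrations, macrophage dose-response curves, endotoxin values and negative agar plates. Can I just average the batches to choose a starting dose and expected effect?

Both your particle concentration and your potency estimate depend on something you haven't measured. Intestinal worms can bring along mycoplasma, which withstands that treatment and goes unseen on agar and in endotoxin assays. Because it separates with vesicles and stimulates macrophages, it could distort both axes of your curves. Averaging cannot fix that, and there is no established correction factor.

Send retained medium for mycoplasma PCR, and remake any batch that is positive or untestable. In future preparations, supplement your current drugs with ciprofloxacin. Use 10 µg/mL across seven changes of saline at 37 °C, four lasting 15 minutes and three lasting an hour. Follow with 5 µg/mL in each day's fresh medium. Require a negative mycoplasma assay and a blank plate from every harvest before pooling.

Support for these concentrations is slim and comes from Ascaris, so run a parallel culture without ciprofloxacin and examine contamination, motility and vesicle potency. Then use verified batches for a small mouse dose-finding pilot, since macrophage curves cannot supply the animal variability needed for group size.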